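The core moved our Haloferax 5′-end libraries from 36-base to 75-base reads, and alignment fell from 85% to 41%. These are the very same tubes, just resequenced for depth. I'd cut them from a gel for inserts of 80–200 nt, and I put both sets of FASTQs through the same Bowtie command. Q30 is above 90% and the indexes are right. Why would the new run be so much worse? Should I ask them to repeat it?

Don't ask for a repeat yet. My best bet is that many inserts are shorter than you intended, so the longer reads run into adapter. Bowtie aligns end to end, so a 50-base insert maps at 36 bases but fails at 75. True 80–200 nt inserts wouldn't do this, but short molecules can carry through gels and amplify well enough to explain a loss this large. Adapters also contribute roughly 120 bp if you sized the finished library.

The quickest test is to align just the first 36 bases of the new reads by adding -3 39 to your command. If alignment returns to about 85%, the trouble lies in the extra bases. Then run cutadapt with your 3′ adapter on the reads that originally failed.

- If most contain adapter, trim the whole run with cutadapt, using -m 20, and realign both trimmed and untrimmed reads. Remove any tail added during library preparation too, and use --nextseq-trim=20 for a two-colour instrument, whose false G calls can have high quality scores. Compare start counts from short and full-length inserts before combining them, since they can come from different loci and your current 41% may be a biased subset.

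- If there is little adapter, your mismatch limit is the next suspect. Bowtie's -v and -e allowances don't grow with read length, so errors and strain differences disqualify more long reads, although that alone would rarely halve alignment at your quality. Try Bowtie2 with --local, discarding reads clipped at the 5′ end because they would misplace starts.

- If local alignment clips long tails that aren't adapter, BLAST a couple of dozen. Tails mapping elsewhere suggest ligation chimeras, and the first segment usually still identifies the start.

Should the 36-base test also give about 41%, compare the first few cycles between runs and ask whether the core previously removed a barcode or UMI for you. A failed early cycle or reads from someone else's sample would justify a repeat.

Otherwise, you can always fall back on truncating everything to 36 bases, still trimming adapter to recover shorter inserts. That is enough to place most Haloferax starts, preserves your extra depth and gives both runs the same mappability for pooling.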